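Compensatory mutation is meant to prove that two RNAs pair: alter one, then restore regulation with a matching change in the other. But when a bacterial small RNA uses the same bases at two sites, both contacts break, and mending one may rescue nothing.

A mutation that stops influenza polymerase binding RNA caps also detaches it from a host enzyme. Its quicker movement probably owes something to that detachment, though caps get the credit. Each experimenter has cut more connections than intended.

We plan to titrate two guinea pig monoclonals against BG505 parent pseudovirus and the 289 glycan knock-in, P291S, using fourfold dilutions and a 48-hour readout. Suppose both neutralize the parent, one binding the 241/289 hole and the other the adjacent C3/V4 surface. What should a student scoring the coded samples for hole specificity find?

One change is being used to distinguish interactions that lie close together. Where they depend on common structure, both can vanish.

- P291S matches the RNA or polymerase mutation.
- Hole recognition matches the targeted pairing or cap binding.
- C3/V4 recognition matches the second site or host contact.

Analogy only raises the possibility, but P291S is known to block some C3/V4 antibodies. Expect that both samples may lose activity and be scored as hole-directed, a false assignment where the RNA test gives a false rejection.

P291S alone cannot tell these epitopes apart. Give the student separate 241, 289 and 465 knock-ins, plus mutants at 339, 392 and 357–360, and flag IC50 increases above twofold. The hole antibody should falter at 241 while tolerating most C3/V4 changes. The other should tolerate 241 but need 357–360 and glycans 339/392. Keep those glycan mutants, because 357–360 changes also impair C3/465 antibodies.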